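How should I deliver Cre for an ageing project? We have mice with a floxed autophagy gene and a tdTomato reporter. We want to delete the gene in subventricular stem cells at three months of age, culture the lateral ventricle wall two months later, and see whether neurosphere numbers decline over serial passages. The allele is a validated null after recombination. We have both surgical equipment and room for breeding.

People usually worry about a truncated protein retaining activity, but your validated null settles that.

I'd focus on the fact that your readout pools a self-renewing population. Any members that avoid an intervention can stand in for those affected, so the effect shrinks or disappears. Immunologists meet this when they deplete neutrophils and an oxidation-sensitive implant degrades almost as fast, possibly because the few remaining cells make enough oxidant. In your flasks, stem cells that never saw Cre would sustain every passage, and you would conclude that self-renewal doesn't need the gene.

For that reason, don't electroporate a Cre plasmid from the ventricle. In young adults it hits mainly the ependymal layer and leaves the sphere-forming lineage essentially untouched, probably because the route determines who receives the plasmid. A GFAP promoter and your two-month interval won't fix that. The targeted cells do make a few neurons, which can fool you, but even with normal genes they produce only short-lived clusters of 5–10 cells in culture.

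Breed in GFAP-CreERT2 and induce with tamoxifen, bearing in mind that deeper astrocytes also recombine. Start with about three reporter mice lacking the floxed gene, to learn what fraction of full-sized spheres turns red. Then compare genotypes, counting red and unlabelled spheres separately at every passage.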